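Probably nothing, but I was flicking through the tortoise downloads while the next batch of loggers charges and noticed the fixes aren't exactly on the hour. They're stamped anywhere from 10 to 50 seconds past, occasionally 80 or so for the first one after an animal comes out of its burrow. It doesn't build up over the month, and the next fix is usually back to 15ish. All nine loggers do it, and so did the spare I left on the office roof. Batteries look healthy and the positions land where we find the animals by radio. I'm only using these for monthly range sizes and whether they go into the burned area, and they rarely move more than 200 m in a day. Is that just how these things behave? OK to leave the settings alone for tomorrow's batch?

Yes, that's normal, and you can leave the settings alone for tomorrow. The logger wakes on the hour and stamps the fix once it has found enough satellites, which commonly takes 10 to 50 seconds. After a spell underground it needs a little longer to refresh its satellite information. The delay doesn't accumulate because the schedule follows the clock, which GPS keeps corrected.

At 200 m a day, a minute makes no difference to monthly ranges or use of the burn. If an analysis package wants exactly hourly data, just round the times in a new column.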